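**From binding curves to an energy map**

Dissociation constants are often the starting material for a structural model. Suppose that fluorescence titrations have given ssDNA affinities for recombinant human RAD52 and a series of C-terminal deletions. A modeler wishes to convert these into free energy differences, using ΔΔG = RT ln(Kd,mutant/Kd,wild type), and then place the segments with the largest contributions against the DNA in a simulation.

The conversion requires comparable assemblies. RAD52 can contain open and closed rings, indistinguishable by SDS-PAGE, intact mass or circular dichroism. C-terminal deletions can favor the closed form, which may be unresponsive to RPA and bind approximately tenfold more weakly. Redistribution could therefore mimic a contact worth about 1 kcal/mol.

The evidence is mixed, and exclusively closed preparations occur, so test every sample. Separate the forms by high-resolution cation exchange, where open rings emerge first, and confirm them by electron microscopy. Remeasure matching forms, ideally open, at equal ring concentrations, and calculate energies from those constants alone.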